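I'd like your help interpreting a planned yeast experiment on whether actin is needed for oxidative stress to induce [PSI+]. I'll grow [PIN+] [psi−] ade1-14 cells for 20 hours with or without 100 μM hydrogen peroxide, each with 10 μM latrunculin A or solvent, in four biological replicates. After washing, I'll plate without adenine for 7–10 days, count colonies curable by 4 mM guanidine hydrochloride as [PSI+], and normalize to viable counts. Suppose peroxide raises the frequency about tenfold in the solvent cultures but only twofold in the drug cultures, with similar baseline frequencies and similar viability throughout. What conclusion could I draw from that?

Your comparison is between two fold inductions, so anything latrunculin does equally with and without peroxide cancels. What matters is whether it does something unequal besides affecting formation.

The main candidate is loss of [PSI+] after it appears, since actin disruption can destabilize the prion. To turn tenfold into twofold, the drug would have to remove about 80% of the prion-bearing cells in the peroxide culture. Loss on that scale should also lower the drug-only baseline, where spontaneous prions face the same exposure, and yours is unchanged. Peroxide-induced prions could be unusually fragile, but that needs a large, selective effect from a low dose, with the drug washed out before plating. I think that is unlikely. Wholesale loss of [PIN+] should likewise depress the baseline.

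The other candidate is that the combined treatment changes which cells get counted. Similar viability and normalization to viable counts argue against differential killing, while guanidine curing excludes the Ade+ suppressor mutations that peroxide could generate. Neither is a likely source of a fivefold gap.

You could reasonably conclude that latrunculin A cuts peroxide-induced [PSI+] formation about fivefold, supporting a requirement for normal actin function for efficient induction. The remaining twofold rise could reflect incomplete disruption at 10 μM or an actin-independent route, so I wouldn't call the requirement absolute or assign it to a particular step. Passing a few freshly induced [PSI+] isolates through the same treatments would be a simple way to confirm that curing is minor.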